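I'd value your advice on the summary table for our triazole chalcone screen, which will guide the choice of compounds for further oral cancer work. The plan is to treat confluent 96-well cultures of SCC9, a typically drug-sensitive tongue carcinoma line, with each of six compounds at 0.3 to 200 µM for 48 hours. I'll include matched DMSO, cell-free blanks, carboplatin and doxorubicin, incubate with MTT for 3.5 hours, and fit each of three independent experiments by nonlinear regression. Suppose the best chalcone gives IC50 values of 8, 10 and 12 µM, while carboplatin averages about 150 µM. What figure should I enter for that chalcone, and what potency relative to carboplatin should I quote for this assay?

The three independent fits, 8, 10 and 12 µM, have an arithmetic mean of 10 µM and a sample standard deviation of 2 µM. Their geometric mean is 9.9 µM, so the choice of average makes no practical difference. The values lie well within the tested range. Carboplatin's IC50 is nearer the 200 µM upper limit, so its lower plateau will be less well defined and the potency ratio should be quoted approximately.

A single drug-sensitive line could make a compound look more potent than it would be across oral cancers. Other lines might plausibly give IC50 values several times higher, and closely matched chalcones could change order. However, the requested figure describes SCC9 in this assay, and variation elsewhere cannot alter it. Carboplatin is also tested in the same cells, so any general drug sensitivity partly cancels in the ratio. Additional lines belong in the follow-up work and do not call for an adjustment to this table.

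Confluence may also reduce the apparent potency of carboplatin, whose effects depend partly on DNA replication and can take longer than 48 hours to develop fully. A longer assay in growing cells could narrow the gap, but the comparison remains valid for the stated conditions.

The entry should be IC50 = 10 ± 2 µM (mean ± SD, three independent experiments). Since 150 divided by 10 is 15, the chalcone should be described as approximately 15-fold more potent than carboplatin on a molar basis, with the legend specifying confluent SCC9 cells, 48 hours of exposure and an MTT readout.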